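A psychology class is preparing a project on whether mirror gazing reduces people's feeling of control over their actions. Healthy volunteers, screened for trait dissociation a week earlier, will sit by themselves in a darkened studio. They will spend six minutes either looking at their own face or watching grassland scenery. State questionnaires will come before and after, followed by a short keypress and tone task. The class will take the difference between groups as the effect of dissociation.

1. A group difference reveals only how much more one condition does than the other. Why does that matter here?

The scenery is likely to induce some dissociation too. Watching passively while alone in low light increases absorption broadly, and increases depersonalization/derealization (DPDR) in people of average or high trait dissociation. Both groups may therefore lose some agency, leaving a misleadingly small gap.

2. How should the class revise the design?

Controls should spend the six minutes reading a neutral factual piece, such as an article on sculpture, in the same studio and lighting. Active reading seems to leave DPDR largely unchanged. It can still deepen absorption, so the two need separate scores. The grassland belongs only in an additional arm.

3. What must they examine before interpreting a null result?

They should fit a repeated-measures model of condition × time × trait, and estimate the controls' DPDR change at low, average, and high trait values. The case for reading is still preliminary. If controls also became detached, a null result cannot show that agency is unaffected by dissociation.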